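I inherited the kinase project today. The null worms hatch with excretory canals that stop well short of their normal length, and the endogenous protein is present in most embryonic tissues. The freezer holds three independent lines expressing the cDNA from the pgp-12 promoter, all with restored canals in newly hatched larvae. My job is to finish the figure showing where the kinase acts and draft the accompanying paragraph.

Most people would add a single-copy line and write "cell-autonomous." But that line would share the promoter, and pgp-12 reporters are also expressed in other embryonic tissues. Canals begin growing in the embryo, so neighboring cells could be supplying the rescue. Switching to glt-3 would bring the same problem.

The extra expression has only been described qualitatively, and I don't know how large the risk is. I'll first image our exact fragment in whole embryos throughout outgrowth, at matching copy number.

Then I'll repeat the rescue using the 785 bp upstream of the T28H11.8 start codon, whose expression is detected only in the excretory cell from threefold onward. Success would support autonomy. Failure might just mean that it turns on too late.

For necessity, I'll tag the endogenous kinase with ZF1 and express ZIF-1 from that promoter. Native ZIF-1 destroys tagged proteins in early somatic cells, so I need tag-only, no-driver controls, plus zif-1(gk117) if the kinase is needed then.

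For now, my draft will say "consistent with action in the excretory cell, although other embryonic tissues may contribute."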